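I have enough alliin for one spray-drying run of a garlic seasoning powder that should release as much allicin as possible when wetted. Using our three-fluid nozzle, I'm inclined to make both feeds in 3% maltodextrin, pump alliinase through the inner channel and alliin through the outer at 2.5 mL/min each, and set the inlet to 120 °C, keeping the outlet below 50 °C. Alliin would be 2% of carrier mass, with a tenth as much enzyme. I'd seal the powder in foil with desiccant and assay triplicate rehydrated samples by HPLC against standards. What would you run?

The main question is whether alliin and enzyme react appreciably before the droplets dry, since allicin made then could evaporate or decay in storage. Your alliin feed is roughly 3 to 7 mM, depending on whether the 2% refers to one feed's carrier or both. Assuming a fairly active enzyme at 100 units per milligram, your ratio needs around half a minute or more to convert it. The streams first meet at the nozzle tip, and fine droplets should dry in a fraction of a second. That estimate describes a dilute, uniform solution, however, and a drying droplet soon becomes neither. With only one run, it is worth asking what the enzyme gains from the inner channel, since reversing the lines costs nothing. It might be sheltered there, but it also occupies the last region to dry, which alliin can reach by diffusion.

The balance cannot be calculated from your settings and had to be measured, though the data so far are limited. Alliinase in maltodextrin needs little shelter at these temperatures, and at equal flows, placing it inside tends to lower allicin yield by upwards of a fifth. The suggested cause is alliin reacting in the wet core, and the size of the loss may differ on your dryer.

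Pump alliin through the inner channel and alliinase through the outer, both in 3% maltodextrin at 2.5 mL/min with your intended loadings. Keep the inlet at 120 °C and the outlet below 50 °C, then seal with desiccant and assay the triplicates as planned.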